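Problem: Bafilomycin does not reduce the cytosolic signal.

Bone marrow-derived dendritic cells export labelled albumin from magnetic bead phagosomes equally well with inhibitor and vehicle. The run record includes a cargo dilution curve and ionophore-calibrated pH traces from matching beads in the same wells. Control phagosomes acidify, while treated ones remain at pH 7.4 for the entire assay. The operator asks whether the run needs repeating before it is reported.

Assessment: An unchanged signal can mislead when the inhibitor leaves phagosomes mildly acidic, since that may still allow export. Laboratories differ on whether this occurs, so look at the treated traces. Here they are calibrated, cover the whole assay and show complete neutralisation, which removes the concern.

Action: Accept the run. There is no need to raise the dose or add a second neutralising agent. Report that albumin export did not require phagosome acidification in these cells, within the sensitivity shown by the dilution curve, and present the pH traces beside the result.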